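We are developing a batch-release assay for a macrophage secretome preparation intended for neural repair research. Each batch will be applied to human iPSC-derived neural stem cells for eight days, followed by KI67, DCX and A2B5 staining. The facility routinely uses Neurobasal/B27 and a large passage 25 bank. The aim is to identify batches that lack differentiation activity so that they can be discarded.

No batch will be rejected for unchanged markers until the recipient culture is qualified. With monocyte-conditioned medium, Neurobasal/B27 can obscure differentiation even as KI67 decreases, and heavily passaged cells can lose their glial response. Our routine conditions might therefore fail active material. That evidence is thin and concerns another line and stimulus, so we will verify it here.

Qualification will use cells below passage 10, split between KnockOut DMEM/F-12 with 2% B27 and the routine medium. Both arms will receive one serum-free reference batch at 5%, 12.5% and 25%, equivalent cell-free incubated blanks, and a recognised differentiation inducer. The passage 25 bank will be tested alongside.

Across independent runs, each marker will be modelled as `percent positive ~ conditioning × basal medium × dose + conditioning × passage + (1 | experiment)`. We will select conditions using the interactions, the inducer response and replicate precision. A KI67 decrease alone will not qualify a condition.

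A batch will be declared inactive only when early-passage cells show no lineage response across media that support the inducer.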